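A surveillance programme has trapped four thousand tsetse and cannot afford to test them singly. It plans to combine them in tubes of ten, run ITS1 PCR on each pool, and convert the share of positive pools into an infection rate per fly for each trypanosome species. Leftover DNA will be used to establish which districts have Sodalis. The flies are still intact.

A pool turns positive when any member contributes parasite DNA, whether from an infection or from blood it drank. Suppose flies feed every f days, a small fraction q of meals contains trypanosomes, and swallowed DNA stays detectable for w days. Infected meals arrive at q/f per day, so the fraction of flies with residue is roughly r = q × w / f. A pool of n contains residue with probability 1 − (1 − r)^n.

The laboratory controls w through its choice of tissue: reportedly up to eight days for abdomens, and one for heads. Assuming q = 0.03, f = 3 and n = 10, residue could reach over half of whole-fly pools, but about a tenth of head pools. Converting to a per-fly rate preserves the bias.

Therefore pool only heads with proboscises, using a fresh blade per fly. These yield Sodalis, T. vivax, T. congolense and, much more often than dissection would predict, T. brucei. Midgut-only infections are missed. The windows are provisional, so compare some matching abdomen pools.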